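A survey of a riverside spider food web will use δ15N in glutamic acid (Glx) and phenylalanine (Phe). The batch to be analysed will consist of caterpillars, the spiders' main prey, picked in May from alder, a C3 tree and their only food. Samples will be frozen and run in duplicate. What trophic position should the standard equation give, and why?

The equation carries a fixed step size, and a number established in one group can mislead in another, as when human sequencing cutoffs for sex leave ewes unassigned. For that to happen, the samples must differ in the property that the number describes. Spiders apparently do: they widen the Glx−Phe difference by about 1.9‰ instead of 7.6‰, and score about 0.75 too low without a separate term.

These samples, however, are caterpillars. The path from leaf to sample contains one ordinary feeding step and no spider, so the standard calculation applies:

TP = 1 + (δ15N_Glx − δ15N_Phe + 8.4)/7.64

Expect a Glx−Phe difference near −0.8‰ and a position near 2, and report it unadjusted.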